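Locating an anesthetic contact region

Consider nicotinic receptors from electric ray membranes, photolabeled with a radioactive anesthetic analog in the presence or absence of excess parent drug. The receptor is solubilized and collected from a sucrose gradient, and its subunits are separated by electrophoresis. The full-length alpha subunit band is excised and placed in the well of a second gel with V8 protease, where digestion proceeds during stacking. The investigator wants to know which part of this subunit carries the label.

Most people would first compare the two lanes and sequence the bands whose labeling the parent drug suppresses. Here that is correct. Labeled domains can go missing when a complex is cleaved, solubilized and then sedimented, with only its peak retained. This subunit was still full length after sedimentation, and its fragments were generated inside the gel used to measure them.

For each fragment, calculate the label-to-stain ratio without competitor and subtract the ratio with competitor. This gives specific labeling per unit protein. Identify the specifically labeled fragments by N-terminal sequencing, and estimate their extent from gel mobility.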